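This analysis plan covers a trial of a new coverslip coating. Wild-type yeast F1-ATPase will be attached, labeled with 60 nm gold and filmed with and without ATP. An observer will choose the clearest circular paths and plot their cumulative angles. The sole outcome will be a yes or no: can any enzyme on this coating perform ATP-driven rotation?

Quoting the plotted slopes as the preparation's speed would overreach. In this yeast gold-bead assay, angle timing of hand-selected circles returns a maximum rate about a fifth lower than selection and measurement from position power spectra. Our outcome requires only that some motors demonstrably turn, and even a slow one proves that.

We will proceed with visual selection. We will report rotation if clear orbits accumulate repeated turns in one direction with ATP and the ATP-free movies show no such motion.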